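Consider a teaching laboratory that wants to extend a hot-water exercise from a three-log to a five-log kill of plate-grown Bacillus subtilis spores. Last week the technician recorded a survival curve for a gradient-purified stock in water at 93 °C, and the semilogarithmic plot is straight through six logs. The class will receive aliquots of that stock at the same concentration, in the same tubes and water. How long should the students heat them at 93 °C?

The spores going to the class are the very preparation that supplied the curve. This matters because cleanup affects wet-heat resistance. Lightly washed spores, particularly those from plates, die more slowly than gradient-purified spores of the same harvest, so a time obtained with clean material can leave a crude challenge undertreated. Here the purity is identical in measurement and use, and the ordinary calculation applies.

Fit a line to log10(N/N0) against time, where N0 is the starting viable count and N is the surviving count. The time for a tenfold kill is D = −1/slope. Because the plot stays straight beyond the target, the required time at temperature is 5 × D. Add the time the coldest tube takes to reach 93 °C, together with the laboratory's usual margin.

Before the session, run an aliquot in the coldest rack position, starting with enough spores for a five-log fall to be detectable on the plates. There is no reason to prepare a crude fraction for comparison or to lengthen the hold on account of purity.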